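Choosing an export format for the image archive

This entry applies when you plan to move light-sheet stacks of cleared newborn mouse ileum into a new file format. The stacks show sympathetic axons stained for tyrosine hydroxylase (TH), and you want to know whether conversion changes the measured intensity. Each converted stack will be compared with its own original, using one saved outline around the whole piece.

Hidden loss of outer wall and bright incoming bundles, both seen in images of this tissue, matter when comparing innervation between pieces. Here each stack is compared with itself, so the anatomy is identical.

1. Apply the saved outline to both files, so that it selects the same voxels.
2. Calculate TH intensity per volume in each and subtract one from the other, because any difference comes from conversion.
3. Accept the format if the values match, using the whole-piece outline as it stands.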